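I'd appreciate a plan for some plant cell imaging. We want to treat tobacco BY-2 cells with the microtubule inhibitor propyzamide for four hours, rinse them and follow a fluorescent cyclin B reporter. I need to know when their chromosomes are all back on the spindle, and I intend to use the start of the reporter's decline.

Image the checkpoint protein Mad2 in the same cells. In W303 budding yeast washed after three hours of nocodazole in raffinose/galactose, over half the cells that fully degrade cyclin B start with Mad2 foci remaining, normally a sign of unattached chromosomes. That finding may not extend to tobacco, but if it does, your attachment times could be too early.

Score foci at each cell's degradation onset, alongside untreated controls. If they appear during arrest and clear beforehand, use cyclin timing. If they commonly persist only after treatment, classify cells individually and track chromosome segregation.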